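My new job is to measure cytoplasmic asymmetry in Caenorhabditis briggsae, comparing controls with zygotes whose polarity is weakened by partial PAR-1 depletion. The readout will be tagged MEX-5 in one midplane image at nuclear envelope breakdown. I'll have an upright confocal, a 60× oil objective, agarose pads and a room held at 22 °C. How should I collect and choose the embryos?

To see these cells I have to hold them in place, possibly while they are still organizing themselves, and I am deliberately weakening that organization in half of them. Restraint that is harmless to an intact cell may matter to one with little in reserve. The controls could look perfect and tell me nothing about it.

A pad and coverslip will flatten my embryos slightly. In one weak C. elegans par-1 mutant, compression during polarity establishment can make results variable, perhaps for lack of a backup mechanism. For a knockdown in another species that is only a suspicion, with no predictable direction. Still, I would probably blame any scatter on uneven depletion and waste weeks adjusting the dose.

So polarization should happen inside the mother, and I'll select by stage at the moment the coverslip touches. With a 2% pad ready, I'll dissect in M9, mount immediately and stage in transmitted light, recording the delay. In both groups I'll keep only zygotes between the start of maternal pronuclear migration and envelope breakdown. Merely seeing two pronuclei won't do. If nothing qualifies, I'll cut more worms instead of waiting. To learn whether this species needs the precaution, I'll mount a separate depleted batch early and compare its mean and spread with the late-mounted batch, measuring both at envelope breakdown.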